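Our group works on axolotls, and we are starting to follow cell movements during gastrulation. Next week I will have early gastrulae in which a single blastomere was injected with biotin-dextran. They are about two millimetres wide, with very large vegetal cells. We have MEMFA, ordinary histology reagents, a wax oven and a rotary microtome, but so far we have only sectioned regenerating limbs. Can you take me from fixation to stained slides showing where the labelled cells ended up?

The main change from routine histology is to clear overnight. You might expect long xylene exposure to make fragile embryos shatter, but yolk-rich Xenopus embryos reportedly cut better after it than after a brief bath. Slow removal of alcohol from yolk is a plausible, untested reason. The evidence is qualitative and comes from one laboratory working on frogs, so treat this as a starting point for axolotls and run spare siblings first.

1. Fix the dejellied embryos in MEMFA for at least one hour.
2. Keep them in 70% ethanol for 24 hours.
3. Transfer them to absolute ethanol for one hour and then absolute isopropanol for one hour.
4. **Leave them in pure xylene for 12–16 hours**, starting in the evening. Room temperature in a fume hood is reasonable.
5. Next morning, infiltrate with paraffin for one hour at 65°C and embed.
6. Cut 8–10 μm sections and dry them onto slides.
7. Dewax and rehydrate through xylene, absolute ethanol and 70% ethanol, allowing two minutes in each, and wash in Tris-buffered saline at pH 7.5.
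8. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature.
9. Wash, then equilibrate in phosphatase reaction buffer at pH 9.5.
10. Develop in 10% BM purple overnight at 4°C in the dark.

In the pilot, look for vegetal yolk that stays attached and a continuous blastocoel roof. If the middle is mushy or drops out, resist the urge to shorten step 4, and first consider whether water or alcohol remained or wax failed to penetrate. To tune the timing for your larger embryos, share one clutch among several clearing times, keep everything else identical, and score the fraction of intact sections from each embryo.

Biotin-dextran tolerates this processing, but any other label you add will need its own compatibility check.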